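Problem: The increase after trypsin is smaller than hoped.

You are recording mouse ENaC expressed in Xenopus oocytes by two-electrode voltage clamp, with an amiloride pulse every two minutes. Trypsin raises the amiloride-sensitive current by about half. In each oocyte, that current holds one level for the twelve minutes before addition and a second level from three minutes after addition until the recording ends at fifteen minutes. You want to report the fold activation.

Divide the plateau current by the baseline current and report that ratio as usual. For each oocyte, subtract the current in amiloride from the unblocked current at both levels, then calculate fold activation = ΔI(after)/ΔI(before). Summarize the ratios across oocytes with their spread, and give the absolute currents alongside them.

This calculation becomes misleading when the current changes by itself or the response fades. Both happen in native mouse late connecting tubules and early collecting ducts, where current runs up without enzyme and the trypsin response turns downward after a peak at about 3–5 minutes. Those recordings need a fixed early reading, corrected with mock-treated cells read at the same moment.

Your currents stay level for twelve minutes on either side of the rise. There is therefore no run-up to inflate the ratio and no decline to shrink it. Any point on the plateau gives the same answer, and a drift correction would have nothing to remove. Accept the modest increase as the trypsin-activatable current under your conditions.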